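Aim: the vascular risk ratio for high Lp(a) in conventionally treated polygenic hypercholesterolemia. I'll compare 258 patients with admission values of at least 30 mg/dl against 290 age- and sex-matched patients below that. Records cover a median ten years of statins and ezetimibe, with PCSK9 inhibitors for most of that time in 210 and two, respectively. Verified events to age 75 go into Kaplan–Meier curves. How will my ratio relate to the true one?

Let's start with what a matched comparison was built for: groups that receive similar care, so that the baseline marker explains their difference. Here we have PCSK9 inhibitors in 81% of the high group and under 1% of the controls. Matching on age and sex leaves that untouched.

Could it be too small to matter? These drugs lower Lp(a) by roughly a quarter and, more importantly, LDL cholesterol by more than half. Over years, we might roughly expect 20–35% fewer events. With 81% treated, we multiply the high group's risk by about 0.7–0.85, while the controls barely move. Any events counted before treatment began would dilute that effect.

Could we just drop the recipients? We would keep only 48 high patients, probably selected for lower risk, since clinicians escalate treatment in those who worry them.

So we should expect your ratio to underestimate the true ratio under conventional treatment. A true 2.0 might read as roughly 1.4–1.7, and a modest excess could vanish. We should report it as the association under the care actually received. To approach your aim, we need records predating PCSK9 inhibitor use, or censoring at initiation with weighting for the reasons treatment started, though little untreated follow-up may remain.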